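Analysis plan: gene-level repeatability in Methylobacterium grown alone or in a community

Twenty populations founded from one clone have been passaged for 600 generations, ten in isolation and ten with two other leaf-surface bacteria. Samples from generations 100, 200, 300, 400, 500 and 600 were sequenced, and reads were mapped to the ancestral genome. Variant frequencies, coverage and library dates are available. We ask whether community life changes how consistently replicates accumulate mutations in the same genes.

Rationale. Similarity between two populations will be the number of mutated genes they share divided by the number mutated in either (Jaccard's J). Counting every mutation ever observed would include transients, meaning those detected in only one sample. Private transients increase only the divisor, so an excess in either treatment could pass for weaker parallelism. We will therefore make the comparison with and without them. A frequency floor cannot substitute, because transients may briefly rise above it. Nor can a chance correction, because expected overlap is negligible for short gene lists in a genome this size.

Gene sets. We will exclude ancestral, synonymous and low-frequency variants, then record the number of samples containing each mutation in each population. This will precede gene assignment, so that successive transients in one gene are not mistaken for persistence. The inclusive set will use all remaining mutations. The persistent set will use those with two or more detections, regardless of fixation.

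Diagnostics. We will tabulate transient-only genes per population against treatment, Methylobacterium coverage and sequencing batch.

Inference. For each set, the effect will be mean J among community populations minus mean J among isolated populations. Because each population contributes to nine pairs, significance will come from 10,000 permutations of population labels.

Interpretation. Both effects and P values will be reported, and conclusions about lasting change will rest on the persistent set. An effect that falls towards zero, together with more transient-only genes in the less similar treatment, will point to transients as the likely cause. An effect that remains cannot be due to them alone. Nonsignificance will not be read as equivalence.

Sensitivity and limits. We will repeat the analysis after restoring high-frequency mutations first detected at generation 600. Adaptive lineages that rise and fall quickly may be excluded, and recurring hitchhikers or mapping errors may be retained. Evidence on the typical size of this dilution is thin, so our two analyses will gauge it for these data.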